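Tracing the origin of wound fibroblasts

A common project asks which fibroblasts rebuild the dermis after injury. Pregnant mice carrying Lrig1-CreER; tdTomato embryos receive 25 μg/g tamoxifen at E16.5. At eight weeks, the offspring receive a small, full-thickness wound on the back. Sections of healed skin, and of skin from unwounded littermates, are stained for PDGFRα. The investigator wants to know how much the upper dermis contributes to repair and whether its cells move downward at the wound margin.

Begin by mapping the label in unwounded skin. Because Lrig1 is known as an upper lineage marker, it is tempting to count every deep red cell as a migrant. Efficient E16.5 induction, however, labels reticular fibroblasts without any injury.

1. Establish efficiency in a pilot litter, since dose alone does not fix it. Sparse induction marks mainly arrector pili and dermal papilla.
2. If induction is efficient, expect label in those structures and the papillary dermis, in abundant dermal sheath cells, and in the reticular dermis. The adipocyte layer should be largely negative, with occasional labelled Sca1+ cells.
3. For each compartment in each animal, divide tdTomato+ PDGFRα+ cells by all PDGFRα+ cells. Keep sheath cells apart from interfollicular fibroblasts, and mature adipocytes apart from their stromal neighbours.
4. Assess leakiness in uninduced mice. Reticular label is no reason to exclude an induced animal.
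5. Identify deep cells with Sca1. Adults no longer express Dlk1 protein here, and CD26, although papillary in neonates, marks most adult reticular fibroblasts.
6. Match hair cycle stage. Cells currently expressing Lrig1 are scarce in telogen but approach half of fibroblasts in anagen.
7. Compare the reticular fraction at the wound margin with that in identically induced, unwounded animals. Only an excess over this baseline suggests a response to injury.
8. To assign repair to one lineage, add an E16.5 Dlk1-CreER trace, which should remain in the lower dermis of unwounded adult telogen skin.

The baseline comparison matters most, because a red wound fibroblast may have come from a cell that already lay deep. Whether that resting label reflects recombination in weakly expressing cells or later mixing is unresolved. Evidence for the pattern is limited and comes mainly from adult sections, so measure the reticular fraction in your own colony.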